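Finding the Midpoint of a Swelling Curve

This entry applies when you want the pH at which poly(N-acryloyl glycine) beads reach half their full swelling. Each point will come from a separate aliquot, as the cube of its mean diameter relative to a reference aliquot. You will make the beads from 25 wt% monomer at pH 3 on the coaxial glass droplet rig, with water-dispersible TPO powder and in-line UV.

Reusing the film recipe's 0.1 wt% powder gives a size CV beyond 50%, presumably through its surfactant, and cubing the noisy diameter ratios blurs the midpoint.

1. Use 0.001 wt% powder, because aliquots must start alike.
2. Pump the monomer at 60 µL/h and oil at 2400–3600 µL/h, which brings the CV to about 5%.
3. Allow about 20 minutes of UV, which suffices for over 90% conversion.
4. Inspect for debris before starting the pH series. If you find any, increase exposure first, since extra powder risks uniformity.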